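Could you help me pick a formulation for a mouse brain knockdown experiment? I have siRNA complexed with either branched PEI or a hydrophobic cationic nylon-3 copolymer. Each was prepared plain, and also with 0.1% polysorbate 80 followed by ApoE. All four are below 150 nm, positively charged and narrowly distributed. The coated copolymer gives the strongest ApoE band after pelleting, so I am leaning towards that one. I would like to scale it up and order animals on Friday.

Size, charge and bound protein can all look excellent for polyplexes that cells no longer take up. Polysorbate 80 anchors ApoE on solid nanoparticles, but on electrostatic complexes it can eliminate nearly all uptake while increasing ApoE binding. Your strongest band may therefore belong to an inactive preparation. Lowering the surfactant is no dependable fix, since smaller amounts can destabilize PEI complexes. I would postpone the order and do the following.

1. Prepare fresh batches with no polysorbate. The polymer needed in pg is pmol siRNA × nucleotides per duplex × N/P ratio × mass per protonatable unit. For PEI, use 43 g/mol and begin near N/P 7. Use the copolymer's own unit mass and working ratio.
2. Pipette polymer into siRNA in 10 mM HEPES, pH 7.2, and leave for 30 minutes.
3. Add ApoE directly to 12.5 µg/mL for one hour at room temperature. That level isn't optimized, so bracket it.
4. Dose cells in 24-well plates with 50 pmol labelled siRNA per well for 24 hours in serum-free medium. Include free siRNA and volume-matched plain polyplexes. Adding polyplexes with surfactant but no ApoE will check my warning, which rests on few polymers and one cell line.
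5. Quench with trypan blue before flow cytometry, because your sticky copolymer could otherwise win through surface fluorescence.
6. Pellet a separate batch twice at 12,500 g for 10 minutes, and run SDS-PAGE beside an ApoE standard. PEI may show no Coomassie band.
7. Select on uptake and knockdown, and test receptor involvement by competition with receptor-associated protein.

Expect little improvement with PEI. The copolymer might gain half again or more in uptake, with a smaller rise in silencing.

Then run a biodistribution pilot before committing. The coating may bring no extra brain delivery, with material collecting in lung, spleen and liver. Adsorbed ApoE may be lost in blood, and covalent attachment is a sensible but untested fallback.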